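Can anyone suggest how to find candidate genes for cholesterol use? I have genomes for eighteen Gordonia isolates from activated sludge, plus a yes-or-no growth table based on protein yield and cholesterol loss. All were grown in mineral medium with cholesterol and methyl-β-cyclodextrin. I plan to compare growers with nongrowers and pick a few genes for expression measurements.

The usual approach is to seek genes found only in growers, but your nongrowers may include degraders that cyclodextrin does not suit. Those false labels could eliminate the very genes you want. Carrier needs differ between strains, and cannot be read from solubility or growth on other steroids. First retest every nongrower without carrier and with a tolerated level of tyloxapol, starting at 0.05–0.5%. Include matching steroid-free and uninoculated controls. Relabel any isolate showing reproducible net growth and cholesterol removal in either condition, and then compare the genomes.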